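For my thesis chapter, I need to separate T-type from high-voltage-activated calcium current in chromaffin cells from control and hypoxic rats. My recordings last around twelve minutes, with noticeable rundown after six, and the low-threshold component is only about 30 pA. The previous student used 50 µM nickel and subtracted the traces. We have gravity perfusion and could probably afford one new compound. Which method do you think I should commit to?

I'd commit to separation by voltage, since rundown contaminates drug subtraction and 50 µM nickel also inhibits R-type current.

1. Interleave steps to −40 mV from holding potentials of −90 and −50 mV, averaging five to ten leak-subtracted pairs. The difference estimates T-type current. Keep sodium current blocked.
2. Measure high-voltage-activated current near +10 mV. Finish within five minutes, match timing between groups, and report pA/pF.
3. Buy TTA-P2 and confirm in a subset of each group that 1 µM removes the low-threshold component. Apply it early through a nearby outlet, with time-matched vehicle controls.

If the components overlap, use slowly deactivating tail currents to isolate T-type. If you need longer recordings, switch to amphotericin perforated patch.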